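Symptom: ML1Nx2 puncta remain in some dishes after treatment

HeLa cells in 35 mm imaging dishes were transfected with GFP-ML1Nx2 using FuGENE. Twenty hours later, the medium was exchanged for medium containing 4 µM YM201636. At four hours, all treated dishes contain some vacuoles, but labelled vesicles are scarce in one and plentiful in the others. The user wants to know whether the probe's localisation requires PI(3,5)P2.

Repeat the treatment with at least three complete-medium washes before the drug goes on. For each, gently add about 2 mL of warm, drug-free medium, rock, and draw it off without drying the monolayer. Give controls the same washes, then apply YM201636 diluted in clean medium and begin timing.

A lone exchange leaves traces of transfection reagent, with which this inhibitor can readily precipitate. The effective concentration may then be low and uneven across dishes, even when the stock is clear. Vacuoles offer little reassurance: four hours at 100 nM, one fortieth of the intended dose, already has mild effects.

Inspect for new particles just after addition and before imaging, against a transfected vehicle dish. Also give the same drug medium to mock-transfected and untransfected cells. Should you find deposits or reduced vacuolation in the mock dish, increase the washing first. The warning derives from bench observation, and neither the extent of loss nor the full list of reagents is known.

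If puncta survive verified delivery, confirm with 30 to 100 nM apilimod for four hours, remembering that ML1Nx2 specificity is disputed.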